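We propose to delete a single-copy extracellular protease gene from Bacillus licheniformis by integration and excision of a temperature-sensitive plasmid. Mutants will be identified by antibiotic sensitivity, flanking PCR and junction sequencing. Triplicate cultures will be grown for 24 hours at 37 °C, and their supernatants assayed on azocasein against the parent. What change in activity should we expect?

Activity will be interpreted as that of a cell with no copy of the gene, yet the screen examines only the gene's original position and a vector marker. Finding one place empty leaves every other place untested, so anything surviving elsewhere gets recorded as removed.

A true null should lose whatever net activity this protease contributes, an amount the proposal gives no way to predict. A clone with an expressed copy at another site would lose less, perhaps nothing. The authors would then credit the remainder to other proteases and dismiss this one as minor.

There is a specific reason to consider this. In B. subtilis, pMAD deletion can yield clones with a correct junction, no vector and a copy of the target at another locus, although the parent has only one. The evidence is slight, the mechanism unknown and expression undemonstrated. For B. licheniformis it is only a suspicion, but a cheap one to test.

Please keep several independent candidates, confirm backbone loss by PCR, and test each with two primers lying entirely within the deleted region and matching no related protease gene. Include parental DNA, a no-template reaction and an unrelated amplicon from each candidate. A true deletion should give the unrelated product and no internal one. Restreak and retest positives, discard those that persist, and assay only the negatives.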